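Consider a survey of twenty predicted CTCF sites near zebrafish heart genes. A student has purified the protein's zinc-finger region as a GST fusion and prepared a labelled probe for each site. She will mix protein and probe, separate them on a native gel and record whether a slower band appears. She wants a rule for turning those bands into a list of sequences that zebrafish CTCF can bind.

With protein in excess, the fraction of probe bound is approximately aP/(Kd + aP), where P is the protein concentration, a is its active fraction and Kd is the apparent dissociation constant. A lane therefore looks negative whenever aP falls far below Kd.

Both a and Kd depend on the construct. Truncation could lower a through poor folding, or raise Kd by removing helpful residues. It follows that an absent shift with a fragment cannot establish that the whole protein fails to bind.

Drosophila CTCF has this problem: its eleven fingers can miss sites bound by the full-length GST fusion, which bacteria can produce in active form. That does not establish the same behaviour in zebrafish, so the student should check.

She should purify an intact full-length fusion and compare both constructs at equal molarity, using pmol = ng/kDa. Her controls are GST alone, an established site and unrelated DNA. With clean controls, a full-length shift means the site can be bound. A negative requires no shift across a full-length titration that shifts the established site.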